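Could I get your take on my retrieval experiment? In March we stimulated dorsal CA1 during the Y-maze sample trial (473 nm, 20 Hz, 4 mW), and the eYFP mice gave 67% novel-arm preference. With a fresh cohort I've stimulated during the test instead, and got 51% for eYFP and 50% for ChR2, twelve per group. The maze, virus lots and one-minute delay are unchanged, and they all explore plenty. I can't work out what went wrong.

My best bet is the light itself. During the test it can push even opsin-free mice to chance, probably by distracting them, whereas March's light was off before scoring began. With eYFP at chance, you can't conclude anything about retrieval. I'd consider these causes in order:

1. Light is leaking. Check a connected mouse with the room darkened, then cover the junction with black heat-shrink, use opaque cables and blacken the cement. Habituate the mice to a matching blue masking flicker outside the maze and use it in both trials.
2. Handling has changed. If you now plug in during the one-minute delay, that alone could abolish the preference. Connect five to ten minutes before the sample and leave them tethered.
3. The cohort or room differs. Compare cues, lighting and handling with March, and check the novel-arm assignments against a few videos.

To separate these, run the eYFP mice tethered throughout, with the test laser on and off in counterbalanced sessions two weeks apart, using fresh cues. Failure only with the laser implicates light, recovery in both suggests handling, and failure in both points to the cohort or room.

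If shielded light still disrupts them, try 1 to 2 mW. These fixes may not work, so rerun ChR2 only once controls are clearly above chance with test light. Size the groups from that mean rather than March's 67%, since halving the margin above chance quadruples the mice needed. Score the first minute separately, when preference is usually strongest.

If controls stay near chance, test retrieval with novel-object recognition or rewarded T-maze alternation, though these measure somewhat different processes.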